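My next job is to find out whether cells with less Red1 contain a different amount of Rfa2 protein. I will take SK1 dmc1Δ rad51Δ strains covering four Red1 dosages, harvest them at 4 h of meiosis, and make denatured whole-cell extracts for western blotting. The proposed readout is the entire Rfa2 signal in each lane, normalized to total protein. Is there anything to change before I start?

These genotypes make me pause, because on spreads they show large, DAPI-poor Rfa2 clumps that get more frequent as Red1 goes down. Resection-defective rad50S cells often have clumps too. If I were using nuclear fluorescence to say which strain resects more, I would need separate clump scores, a rad50S control and a hotspot Southern blot.

Here, though, I am being asked how much Rfa2 the cells contain, and I am denaturing whole cells to find out. Every Rfa2 molecule belongs in that answer, whether it sat in a focus, a track, a clump or the soluble pool. Whatever the clumps turn out to be, the full signal is the quantity I want.

That leaves routine western practice. I will extract all samples identically, run a dilution series to find the linear range, and load the four dosages on the same gel. Then I will subtract background, divide by the total protein stain and repeat with independent cultures. I am keeping the proposed readout and reporting it as relative Rfa2 abundance.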